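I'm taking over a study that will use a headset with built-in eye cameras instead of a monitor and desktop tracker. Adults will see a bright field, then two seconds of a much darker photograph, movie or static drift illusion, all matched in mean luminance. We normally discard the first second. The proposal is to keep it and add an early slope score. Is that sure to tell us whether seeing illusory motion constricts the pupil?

These traces arise as the eye adjusts to a darker display while also responding to what appears on it, in a headset just as at a monitor. Photographs and movies give continued dilation. Illusions give a constriction and then a recovery, with the categories separating within the first second. Our usual cut would lose most of that dip and leave something resembling plain dilation. A two-second mean would hide it too.

Still, the answer is no. An early slope can expose the constriction, but it can't identify the cause. Seeing motion may contribute, though the evidence is thin and concerns mean pupil size. The sudden arrival of strong contrast or fine detail could also do it, and equal mean luminance doesn't remove that. I need both the new scoring and a better design.

First, I'll make controls by reordering each illusion's elements until the drift disappears. I'll check that luminance, contrast and spatial frequency match as displayed in the headset.

Second, I'll run a pilot and plot every category from onset. Divergence can begin a third to half a second in, but I'll confirm the timing on our equipment before fixing early and late windows.

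Third, I'll interleave the controls with the other stimuli in the main sessions, and afterwards have each person rate how much each pattern moved.

Fourth, I'll subtract from every trial its mean diameter over the closing 500 ms of fixation. I'll fit a straight line from 400 to 650 ms, unless the pilot favors another interval, and read a negative slope as constriction. I'll report those slopes with the late means, whole-period means and full traces.

If the controls dip equally, I'll attribute the effect to image properties. If they don't, and each person's dips track their ratings, I'll conclude that a perceptual contribution is supported. I'll approve the proposal with the controls and ratings added.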